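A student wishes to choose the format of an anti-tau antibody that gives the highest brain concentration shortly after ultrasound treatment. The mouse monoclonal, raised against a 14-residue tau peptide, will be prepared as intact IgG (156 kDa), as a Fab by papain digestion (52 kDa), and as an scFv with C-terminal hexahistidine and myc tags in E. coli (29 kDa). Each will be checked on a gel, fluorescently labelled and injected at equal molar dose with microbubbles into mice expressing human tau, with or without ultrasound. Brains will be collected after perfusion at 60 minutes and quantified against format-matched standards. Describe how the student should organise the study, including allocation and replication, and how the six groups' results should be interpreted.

Let's draw three formats against two treatments, ultrasound and sham, with microbubbles in all six groups. We want to know which puts the most molecules into brain at 60 minutes, so we ask what could distort that ranking.

First, the formats may carry different amounts of dye. That could easily shift raw fluorescence severalfold, but standards made from each injected conjugate in blank brain homogenate cancel it, provided we remove free dye. Second, IgG stays in blood longer, so poor perfusion would favour it. We would need residual blood to rival the ultrasound-driven uptake, which is unlikely after thorough perfusion, and each format's sham estimates that background. Third, the fragments clear faster, especially the scFv through the kidney. That effect could be large enough to decide the ranking, but it is part of the performance we want to compare and needs no correction.

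We would start with roughly five or six mice per group, refining that from pilot variance and the smallest difference worth detecting. We randomise within age and sex blocks, run all six conditions in each session, and interleave them so that bubble ageing cannot track format. We keep anaesthesia, bubble dose, sonication and timing identical, and assay coded samples. The mouse is our replicate, so repeat wells are averaged, and a few uninjected brains supply blanks and standard matrix.

Finally, we express results as moles per gram of brain, since mass units would give IgG about a fivefold advantage over scFv. We fit format, ultrasound and their interaction, probably on a log scale. Each ultrasound-versus-sham comparison shows the delivery gained, while comparing the three ultrasound groups selects the format. We choose the highest absolute concentration, because a large fold increase may just reflect a tiny baseline. IgG may well win through longer circulation. The design answers the student's question as it stands, although it does not establish tau engagement or therapeutic benefit.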